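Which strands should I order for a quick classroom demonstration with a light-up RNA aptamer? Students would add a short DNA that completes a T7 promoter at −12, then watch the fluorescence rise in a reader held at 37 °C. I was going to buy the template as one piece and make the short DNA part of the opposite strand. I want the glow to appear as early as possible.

A promoter nicked at −12 transcribes more slowly when the break is in the non-template strand, which is where yours would be. At 30 °C, RNA-triggered strand displacement takes about twice as long as with a template nick. Neither that ratio nor the ranking is assured for an aptamer at 37 °C.

Order both layouts and record fluorescence curves with one enzyme batch, including intact-promoter and no-oligo controls. Compare onset and half-time, since plateaus can hide speed. Use the continuous non-template strand, with the oligo completing the template, unless your curves favour the reverse.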